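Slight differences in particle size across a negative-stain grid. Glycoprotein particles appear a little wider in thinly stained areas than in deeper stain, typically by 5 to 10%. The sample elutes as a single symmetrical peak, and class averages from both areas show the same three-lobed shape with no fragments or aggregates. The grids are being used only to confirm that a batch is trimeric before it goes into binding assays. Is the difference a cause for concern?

No, a 5 to 10% difference in width with stain depth is normal. Particles in thin stain are less well supported and flatten as they dry, so they look wider, while deeper stain preserves their height and can obscure their edges. Glycans add to the variation because they are flexible and poorly outlined by stain.

The size follows the stain thickness, both areas give the same three-lobed classes, and the sample runs as one symmetrical peak. Together, those observations answer your question: the batch is trimeric, and you can go ahead with the binding assays without making new grids.

A few habits will make future batches easier to compare:

- Collect from areas of moderate, even stain, where the particles are fully embedded and the lobes are still distinct.
- Keep the magnification and defocus consistent, since defocus also changes the apparent edge. Around 1 to 1.5 µm underfocus is typical.
- Judge batches by their shape and the fraction of particles in trimer classes, treating diameter as approximate. A few thousand particles are usually enough.
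- Save a representative micrograph, the class averages and the SEC trace as your reference for a good batch.

I would only look further if a later batch showed distinct sizes side by side in the same depth of stain, a substantial number of splayed or one- and two-lobed particles, or a new shoulder or shift on SEC. In that case, mass photometry or SEC-MALS would give you the oligomeric state in solution, free of staining effects.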